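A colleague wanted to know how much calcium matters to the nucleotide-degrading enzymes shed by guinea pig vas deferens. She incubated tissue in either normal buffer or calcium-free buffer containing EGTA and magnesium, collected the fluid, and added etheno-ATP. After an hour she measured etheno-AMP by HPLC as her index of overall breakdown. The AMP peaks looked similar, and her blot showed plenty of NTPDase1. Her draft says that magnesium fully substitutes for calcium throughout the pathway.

An AMP peak like hers arises from several enzymes working at once. Some AMP comes by way of ADP, and some can come directly from ATP through ENPP enzymes. It can therefore look normal even when ADP hydrolysis has stopped.

The blot cannot settle this. NTPDase1 accepts either ion and is prominent in the mixture released from bladder lamina propria, yet EGTA with magnesium speeds ATP hydrolysis in that mixture and blocks ADP hydrolysis, so ADP accumulates. The evidence is limited and other laboratories' results are mixed, so she should check her own material. Above all, she needs a reaction that starts from ADP.

1. Collect all enzymes in normal buffer and remove the tissue before changing ions, so that release is unaffected.
2. Concentrate about 3 ml to 80 µl on a 10 kDa filter, wash twice with test buffer, and make up to 200 µl. Wash controls identically, since spins can cost activity.
3. Compare 1.8 mM Ca²⁺ plus 1.2 mM Mg²⁺, calcium alone, magnesium with 5 mM EGTA, and EGTA with neither ion. Use EGTA plus 5 mM EDTA as the negative control.
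4. In each buffer, run 2 µM etheno-ATP and 2 µM etheno-ADP separately at 37°C. Sample every two minutes for ten minutes, then less often up to an hour, quenching in cold pH 4 buffer.
5. By fluorescence HPLC, calculate each species as 100 × its amount / total etheno-purines. Compare whole curves with matched controls and enzyme-free substrate.

Any ADP buildup should be read against both ATP loss and the ADP-only reaction, because it could mean faster production, slower removal, or both. If AMP forms from ATP but not from ADP, she should test the bypass with an ENPP inhibitor. Finally, EGTA also binds trace metals, so calcium add-back and calcium omission without EGTA would help establish which ion is responsible.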